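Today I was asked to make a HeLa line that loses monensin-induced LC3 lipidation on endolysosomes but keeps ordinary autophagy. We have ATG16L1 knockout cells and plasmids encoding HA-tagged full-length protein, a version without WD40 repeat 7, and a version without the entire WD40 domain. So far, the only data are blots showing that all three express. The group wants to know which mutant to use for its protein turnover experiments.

Most people would pick the repeat 7 deletion, reasoning that if autophagy survives losing seven repeats, it must survive losing one. But the repeats close into a single propeller, and leaving it broken is worse than removing it. I should expect near-knockout lipidation in both pathways, even with bafilomycin. FIP200 binding could vanish too, although its site is untouched.

The whole-domain deletion should block the single-membrane response, but it may also delay canonical autophagy by hours and suppress basal degradation. That would undermine our turnover experiments, and one overnight Torin1 blot could miss it. I will make K490A as my main candidate, since it keeps the propeller complete.

I need stable lines with matched expression, including the full-length rescue and both deletions, with the knockout alongside. Too much ATG16L1 can inhibit autophagy, so the rescue must first match parental cells. Then I will confirm that K490A impairs monensin-induced LC3 recruitment to endolysosomes.

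For canonical autophagy, I will collect starved and Torin1-treated cells at 0, 1, 3, 6 and 12 hours, plus 24 hours for Torin1. My flux value is loading-normalized LC3-II with bafilomycin minus that without. A slow mutant will eventually respond, while an inactive one will stay flat.

Basal turnover needs its own assay. I will label with azidohomoalanine for 18 hours, chase for two, and read the remaining label 12 hours later. More label means less degradation. I must compare untreated lines directly, because scaling each to itself would erase the defect.

To explain any failure, I will check FIP200, WIPI2 and ATG5 co-immunoprecipitation before and after induction. Keeping ATG5 while losing either of the others would suggest a recruitment problem.

The evidence here is thin, and other groups see little harm from whole-domain removal. I will let our own measurements settle the choice.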